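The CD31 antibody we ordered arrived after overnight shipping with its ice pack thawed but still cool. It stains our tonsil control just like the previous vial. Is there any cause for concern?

No, there's no cause for concern. Antibodies generally tolerate a night at cool temperatures well, and your tonsil control matching the previous vial is good evidence that this one is working normally.

Store it as the datasheet directs and use it at your usual dilution. If it's a small vial of concentrate, spin it briefly to recover any liquid caught in the cap during shipping. Record the lot number, arrival condition and control result, and keep that tonsil slide as your reference for later runs.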